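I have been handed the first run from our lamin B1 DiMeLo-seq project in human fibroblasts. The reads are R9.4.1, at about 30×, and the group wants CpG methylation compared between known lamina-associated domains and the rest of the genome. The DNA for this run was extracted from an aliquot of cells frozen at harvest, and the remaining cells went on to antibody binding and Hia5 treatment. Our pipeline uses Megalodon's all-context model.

Most people would simply run the existing Megalodon pipeline, and here that is right. Its CpG calls deteriorate when the same molecules carry added 6mA, which disturbs the nearby current. For such reads I would switch to Nanopolish or nanoHiMe. But this aliquot was frozen before any contact with Hia5, so it has no added 6mA, and Megalodon calls CpGs well on such DNA. I will run it as usual, calculate the methylated fraction at each CpG, and compare the lamina-associated domains with everything else.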